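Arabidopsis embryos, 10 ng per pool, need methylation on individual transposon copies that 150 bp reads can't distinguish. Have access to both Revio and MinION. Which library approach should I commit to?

Commit to long-fragment EM-seq with PCR, sequenced on the Revio. Ten nanograms is too little for dependable native coverage, conversion reports CG, CHG and CHH methylation, and HiFi accuracy helps separate copies that look even more alike once converted.

It is a custom protocol, so rehearse with 10 ng of seedling DNA:

1. Extract gently, shear to 8 to 10 kb, and add unmethylated lambda and methylated pUC19. Use long control DNA, since presheared controls get lost in size selection.
2. Ligate EM-seq adaptors and convert, eluting beads for 10 minutes at 37 °C to recover long molecules. At the denaturation step, heat 6.6 µl of eluate with 13.4 µl formamide (67%) at 80 °C for 10 minutes, chill, and add the deamination reagents directly. This yields more library than the standard 20% at 85 °C, probably because more long strands survive.
3. Amplify with a uracil-tolerant polymerase, starting at 14 to 16 cycles with 8 to 10 minute extensions. Expect products of about 3 to 5 kb.
4. Remove short products, make SMRTbell libraries, and aim for 20 to 30x deduplicated coverage, ideally with three pools per condition.
5. Map with a conversion-aware workflow to your own accession's assembly, keeping reads anchored by unique flanks or copy-specific variants.

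Look for at least 99.5% conversion in lambda or chloroplast reads, because CHH levels are often low. Turn off filters that discard reads with non-CG methylation, as they would remove your transposons.

The MinION is handy for checking pilot read lengths and conversion, and is the cheaper choice for amplicons from just a few copies.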